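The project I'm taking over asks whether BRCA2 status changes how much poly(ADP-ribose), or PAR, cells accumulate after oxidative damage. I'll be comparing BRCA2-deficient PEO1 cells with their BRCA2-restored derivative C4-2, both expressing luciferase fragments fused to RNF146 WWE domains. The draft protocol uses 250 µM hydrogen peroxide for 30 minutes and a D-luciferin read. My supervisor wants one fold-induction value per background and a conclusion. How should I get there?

I should titrate peroxide in each background and compare them only where the signal is still increasing. This reporter can be suppressed by excess peroxide. Its ceiling of about 50 µM is known only for U2OS cells at 30 minutes, so I need my own curves. If 250 µM lies beyond either peak, I could mistake a suppressed reading for a BRCA2 effect.

First, each background needs a matched nonbinding reporter, carrying R163A in the WWE joined to the N-terminal luciferase fragment. That makes four lines.

I'll seed all four in 96-well plates at one density between 5,000 and 20,000 cells per well, in DMEM plus 10% heat-inactivated fetal bovine serum. At 24 hours, they'll get vehicle or peroxide in twofold increments over 3–400 µM. Separate wells will get 500 µM methyl methanesulfonate (MMS). Thirty minutes later I'll move them into medium containing 150 µg/mL D-luciferin, then read after four minutes. Every value gets divided by that line's vehicle mean.

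I'll count an increase as PAR when the corresponding mutant holds steady. If sensor and mutant sink together, I won't record reduced PAR. Where a curve crests, I'll choose a dose before the crest, and where it keeps climbing, I can use that range. A background that responds to neither agent calls for inhibiting PARG, which breaks down PAR, and verifying expression of both fragments.

The MMS wells matter especially for this pair. I expect PEO1 to need around 25 µM peroxide, and C4-2 to respond to MMS without a clear peroxide response. An MMS response would show that the C4-2 sensor works even if its peroxide curve is flat.

If one peroxide dose falls on the rising part of both curves, I'll compare there. Otherwise, I'll give my supervisor both peroxide curves and take the paired fold inductions from MMS, labeled as responses to alkylation damage.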